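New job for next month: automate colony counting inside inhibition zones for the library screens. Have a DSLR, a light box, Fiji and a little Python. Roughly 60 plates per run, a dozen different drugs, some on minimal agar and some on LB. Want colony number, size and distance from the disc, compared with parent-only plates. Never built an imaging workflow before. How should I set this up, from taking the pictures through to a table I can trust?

I would build a fixed photo rig, count with one Fiji macro, and assemble the table in Python. Spend the first week on the pictures, because consistent images make the rest easy.

Mount the camera straight above a jig that holds each plate in the same place, remove lids, and block room light. Try the light box underneath, switching to low side lighting over black card if small colonies look faint. Shoot RAW at ISO 100 and about f/8, with focus, exposure and white balance locked. Photograph a ruler and an uninoculated plate of each medium every session. Keep agar volume and inoculum fixed for each medium, and link filenames to a sheet of run, drug, dose, medium, strain and incubation time.

Fix the incubation time for each drug and medium. For E. coli, 48 hours usually suffices, but give sulfonamides on minimal agar about a week, because resistant cells can stay partly inhibited and an early photo records a false zero. For untested combinations, photograph library and parent-only plates over at least a week and score once the library's excess of colonies levels off.

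Convert to TIFF with identical settings. Have the macro set the scale, mask the rim and disc, subtract background with a radius well above your largest colony's, threshold, apply Watershed and run Analyze Particles. Start with a minimum diameter of about 0.2 mm and tune LB and minimal agar separately. Click the disc centre and outline the zone by hand at first, which is manageable for 60 plates and safer with fuzzy edges. Save an outlined overlay of every image.

Export one row per colony with plate ID, position, area and distance from the disc edge, plus one row per plate with zone radius and count, so that zeros survive. Include about three parent-only plates per drug and medium in each run, incubated for the same time as the library plates. Compare counts in matching distance bands, per unit area, and treat plates as your replicates, since colonies on one plate are not independent.

Before trusting it, hand-count about 20 plates you did not tune on, covering both media and sparse and crowded zones. Aim for agreement within about 10%, then freeze the settings and skim the overlays each run. If thresholding fails on hazy zones, train a pixel classifier in ilastik or Labkit.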